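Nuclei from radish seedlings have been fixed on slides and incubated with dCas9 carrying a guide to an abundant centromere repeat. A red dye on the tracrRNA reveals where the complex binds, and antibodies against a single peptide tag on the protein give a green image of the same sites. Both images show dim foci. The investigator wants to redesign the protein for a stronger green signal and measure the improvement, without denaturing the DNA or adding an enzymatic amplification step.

The usual approach is to add only two or three tags per end to protect dCas9 activity. Its flaw is that it stops well short of the brightness the protein can deliver.

Start from how the signal arises. Green intensity above background is roughly N × A × F, where N counts bound complexes, A counts primary reagents per complex, and F is the fluorescence each recruits.

To make F large, use ALFA tags detected by a minibody, an anti-ALFA nanobody fused to rabbit Fc, plus a fluorescent secondary.

A depends mainly on copy number. Three adjacent tags behave like one, possibly through antibody crowding, but signal then grows nearly proportionally up to twelve. Six per terminus therefore gives about double what three per terminus does. Sharing tags between ends helps slightly, and short linkers have no measurable effect.

N must also be preserved. Twelve per terminus gives weaker labelling and more background, perhaps by impairing dCas9. The procedure follows.

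1. Build six ALFA tags, dCas9, six ALFA tags and a histidine tag, in that order, with five-residue glycine-serine linkers between copies.
2. Bind the complex with Atto550 tracrRNA, wash, post-fix and block.
3. Add minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber.
4. Wash in PBS three times for five minutes, add Alexa 488 anti-rabbit at 1:100 for one hour at 37°C, and rewash.
5. Dehydrate, air-dry, mount with DAPI and confirm that the colours coincide.

Because red also scales with N, division cancels it:

Relative signal = (green foci − green background) / (red foci − red background).

Measure 25 to 50 nuclei per construct at matched protein concentrations, taking background between foci inside the nucleus. Cancelling N conceals poor binding, so inspect absolute intensities too. Support for these proportions is narrow, so verify them on your repeat and titrate antibodies against a no-guide control.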